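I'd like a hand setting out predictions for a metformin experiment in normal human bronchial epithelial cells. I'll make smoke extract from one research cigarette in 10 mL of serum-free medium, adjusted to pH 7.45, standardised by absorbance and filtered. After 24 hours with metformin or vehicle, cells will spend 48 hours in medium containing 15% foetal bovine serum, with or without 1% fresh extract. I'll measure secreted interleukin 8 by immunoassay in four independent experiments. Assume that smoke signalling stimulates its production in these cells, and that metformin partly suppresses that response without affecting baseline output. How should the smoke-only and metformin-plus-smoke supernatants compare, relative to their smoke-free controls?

Let's start with what the immunoassay sees: interleukin 8 accumulated over 48 hours, which depends on both output per cell and the number of cells secreting. Could we get the expected pattern with no effect on signalling? If smoke killed cells, leakage might raise the reading, or cell loss might lower it, and metformin could look anti-inflammatory just by changing survival.

That would take substantial death, though. We have one cigarette in 10 mL, diluted a hundredfold, with the pH corrected and plenty of serum protein to mop up reactive aldehydes. This is a mild exposure, so appreciable killing is unlikely.

Could the serum itself hide the response? At 15%, it can push these cells towards squamous differentiation and shift baseline secretion. But every arm gets it, so given our assumption that smoke stimulates these cells, it should affect the size of the rise without changing the order. If metformin did nothing, we would see equal rises in both smoke arms.

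So we predict that smoke-only supernatants will contain the most interleukin 8. Metformin-plus-smoke supernatants will contain less, but still more than their own smoke-free control. The two smoke-free controls should be about equal, giving a smaller fold increase with metformin.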